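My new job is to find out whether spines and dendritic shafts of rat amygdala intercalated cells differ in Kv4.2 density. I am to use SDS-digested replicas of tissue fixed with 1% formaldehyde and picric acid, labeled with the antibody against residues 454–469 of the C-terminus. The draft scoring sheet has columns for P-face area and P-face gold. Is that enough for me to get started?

I do recall a Kv4.2 antibody that defies prediction in this very tissue: K57/1, made against a predicted extracellular loop, labels the P-face. Mine, though, targets the intracellular tail. That predicts P-face labeling, and the P-face is where this antibody labels in fixed amygdala replicas. The reason for K57/1's behavior has no bearing on my count. I'll incubate at 1.6 μg/ml, divide P-face gold by P-face area for spines and shafts separately, and use the sheet as drafted.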